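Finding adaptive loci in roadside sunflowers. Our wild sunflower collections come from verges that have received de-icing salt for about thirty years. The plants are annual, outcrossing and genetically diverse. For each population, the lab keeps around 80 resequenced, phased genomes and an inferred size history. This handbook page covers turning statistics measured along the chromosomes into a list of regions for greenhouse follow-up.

Thirty generations is too short for many favored alleles to fix. A classifier shown only finished sweeps will generally assign a centered, unfinished hard sweep to a linked class. Few get called soft.

1. Above all, expand the usual five classes with partial hard, partial soft and their two linked classes. Most missed hard sweeps then become recoverable, and the old classes suffer little.
2. Simulate each about 2,000 times, copying the population's history, masks and mispolarization, so artifacts are represented.
3. Cover different stages by sampling partial endpoints uniformly over 0.20 to 0.99. Cap soft starting frequencies at 0.20.
4. Distinguish targets from neighbors by putting selection in the central subwindow of 11, or randomly elsewhere for linked classes.
5. Give a convolutional network diversity, frequency-spectrum, linkage, iHS and SAFE rows, normalized across subwindows and grouped by kind, because it learns local patterns.
6. Tabulate held-out calls for every class against a five-class baseline, as other groups' findings are mixed.
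7. Treat neutral calls cautiously, since partial soft sweeps remain difficult and about half may be misclassified.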